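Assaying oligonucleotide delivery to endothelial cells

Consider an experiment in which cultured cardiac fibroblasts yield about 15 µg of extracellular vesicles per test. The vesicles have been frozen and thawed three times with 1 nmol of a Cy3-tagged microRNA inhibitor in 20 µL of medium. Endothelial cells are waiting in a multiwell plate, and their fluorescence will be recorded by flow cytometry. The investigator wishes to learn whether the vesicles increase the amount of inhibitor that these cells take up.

Unless recovery has been demonstrated, the sample should go onto the cells unpurified. Sedimenting so few vesicles in an ultracentrifuge, even once, can forfeit almost all their cargo signal and produce a false negative. The unbound inhibitor is handled by subtraction instead. One well receives the complete mixture, and another receives an equal total amount of inhibitor in vesicle-free loading medium. At 250 µL per well, each contains 4 µM. Following a four-hour incubation and rinsing, the first well's fluorescence minus the second's estimates the uptake attributable to vesicles.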